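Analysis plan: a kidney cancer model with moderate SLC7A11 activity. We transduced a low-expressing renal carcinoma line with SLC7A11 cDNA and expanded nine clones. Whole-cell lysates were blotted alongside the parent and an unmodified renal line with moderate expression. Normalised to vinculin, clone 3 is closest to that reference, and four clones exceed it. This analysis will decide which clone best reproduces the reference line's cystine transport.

The clones received SLC7A11 without extra SLC3A2, the partner it needs to reach the surface. Added SLC7A11 tends to transport less per unit of protein, even at moderate expression, probably because other transporters compete for that partner. Clone 3 may therefore fall short.

We will measure [14C]cystine uptake in unstressed clones, parent and reference together, within the linear range, checking specificity with erastin. We will select the clone whose background-corrected counts per cell match the reference, expecting a stronger band. Evidence for the shortfall is limited, so we will apply no fixed correction.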